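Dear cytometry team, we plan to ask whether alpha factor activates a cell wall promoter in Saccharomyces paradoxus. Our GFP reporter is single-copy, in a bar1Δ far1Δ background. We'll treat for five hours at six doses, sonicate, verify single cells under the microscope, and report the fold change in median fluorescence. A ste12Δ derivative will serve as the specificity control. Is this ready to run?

Thanks for the details. The usual worry would be clumps registering as bright cells, but your sonication and microscope check cover that.

Our concern is that you're inferring an event from a marker while broadly perturbing the cells that produce it. A marker's abundance can shift for reasons of its own. In some mutant nematodes, for instance, germ cells begin meiosis but lack staining for the customary marker, HIM-3. The cause is unknown, and that stain alone would suggest a block that isn't there.

Your marker could mislead in the opposite direction, making an unregulated promoter look activated. In sensitized S. cerevisiae, pheromone leaves about three to four times as much reporter in each cell, even with constitutive promoters. Deleting FAR1 stops arrest but doesn't prevent this. The gain also climbs with dose and vanishes without Ste12, so it would pass both your tests. We can only suspect it in S. paradoxus, so please measure it.

Before booking, build PGK1 and TDH3 promoter reporters at the same locus. Run them and a reporter-free strain at every dose, keeping shmoos inside your gates. Subtract the matching autofluorescence and divide by linear side scatter. If that correction is adequate, both controls should stay near a fold change of one. Take your promoter forward to mRNA measurement if it stands clearly above them.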